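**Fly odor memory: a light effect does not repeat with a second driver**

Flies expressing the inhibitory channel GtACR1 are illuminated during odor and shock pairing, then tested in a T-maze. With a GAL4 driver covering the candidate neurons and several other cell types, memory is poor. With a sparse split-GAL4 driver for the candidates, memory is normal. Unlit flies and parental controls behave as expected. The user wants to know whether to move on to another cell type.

**Possible cause.** Other neurons may carry the task when the candidates alone are inhibited. The wider driver could be disabling both the candidates and their backup, so the sparse result cannot clear them.

**Remedy.** Return to the wider GAL4 line and exempt the candidates from inhibition.

1. Map which cells that line labels, and how consistently.
2. Express GAL80 in the candidates through an independent LexA driver, blocking GtACR1 production there.
3. Image the tagged channel to confirm that it has vanished from the candidates and persists elsewhere.
4. Train these flies beside siblings lacking GAL80, with and without light. Require normal memory in unlit flies and normal odor and shock responses.

**Reading the outcome.** The deciding observation is whether memory recovers after illuminated training. Recovery places the candidates in the responsible circuit, even though inhibiting them alone does nothing. Without recovery, the remaining cells suffice to cause the defect, and the candidates' role stays open.

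**Limits.** This logic is borrowed from worm learning. The sparse driver may also just inhibit less effectively, which recordings from the candidates can check.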